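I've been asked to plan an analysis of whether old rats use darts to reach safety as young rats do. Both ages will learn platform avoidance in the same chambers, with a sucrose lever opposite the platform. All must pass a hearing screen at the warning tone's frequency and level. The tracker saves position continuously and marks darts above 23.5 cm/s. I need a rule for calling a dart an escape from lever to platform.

Deafness is what everyone will ask about, but the screen establishes that these animals can hear the cue. What bothers me is that the marker switches on partway through the action. Any detector with a threshold misses the run-up and the tail, and the more gradual those are, the more it misses.

For me, the run-up is leaving the lever and the tail is stepping onto the platform, exactly the things that define an escape. Using marked frames alone, I would count too few. If old rats accelerate more gently, which I don't yet know, they could lose more escapes and appear to dart aimlessly.

So I'll classify the movement around each dart, since the dart may be only its fastest part. After merging fragments under 0.8 s apart, I'll add 1 s before and after, and record the zones visited in order. An escape needs lever and then platform, because touching both gives no direction. I'll check the margin against video at each age, rerun with 0.5 and 2 s, and report the dart-only labels beside the extended ones.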